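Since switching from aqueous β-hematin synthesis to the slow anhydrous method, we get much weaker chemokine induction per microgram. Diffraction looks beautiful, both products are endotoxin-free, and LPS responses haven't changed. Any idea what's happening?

Most likely you've changed the particle size. Slow anhydrous crystals can be several times larger than the parasite's 0.5 to 1 µm, with probably too little surface per microgram. Rushed aqueous synthesis gives nanocrystals, which can be more potent in cultured mouse macrophages.

- Compare both products by electron microscopy, since sharp diffraction doesn't exclude oversized crystals. Run dose curves, but don't correct by surface area, as responses don't scale proportionally.
- Check dispersion and uptake, since dried crystals can clump. Sonicate both identically and measure cell-associated heme.
- Consider whether the aqueous product contains stimulatory free or amorphous heme, which diffraction easily misses. Wash some with 0.1 M bicarbonate at about pH 9 until the washes are colorless, then retest.

Grinding may restore activity, but controls size poorly. For parasite-sized crystals, stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then stir in propionic acid dropwise over 20 minutes to pH 4. Hold unstirred at 70°C for 18 hours and wash thoroughly. Report crystal dimensions alongside dose, and compare with natural pigment at equal heme, since it can be more stimulatory.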